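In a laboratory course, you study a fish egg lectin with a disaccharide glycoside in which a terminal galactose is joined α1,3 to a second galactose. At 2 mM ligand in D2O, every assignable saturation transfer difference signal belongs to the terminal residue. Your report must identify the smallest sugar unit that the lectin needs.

**1. Can you dismiss the inner galactose?**

No. The experiment misses hydroxyl hydrogen bonds, and protons near a contact may be obscured by overlap. Even a silent proton at the linkage leaves open a contact elsewhere on that ring.

**2. Could a small unseen contact decide whether you detect binding?**

Yes. Losing 1.4 kcal/mol weakens Kd about tenfold. With ligand in excess, occupancy equals [L]/([L] + Kd). If Kd were to rise from 5 to 50 mM, occupancy at 2 mM would drop from 29% to 4%.

**3. Which experiment would identify the required unit?**

Run the original, an α1,4 isomer and methyl α-galactoside separately under identical conditions. If all respond, one galactose suffices. If only the original responds, the inner residue and linkage probably matter. A lone failure of the isomer suggests steric hindrance, whereas a lone failure of the monosaccharide suggests extra contacts that either linkage permits. State the concentration with each negative and check it by an independent affinity assay, since tight binders can also be silent.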